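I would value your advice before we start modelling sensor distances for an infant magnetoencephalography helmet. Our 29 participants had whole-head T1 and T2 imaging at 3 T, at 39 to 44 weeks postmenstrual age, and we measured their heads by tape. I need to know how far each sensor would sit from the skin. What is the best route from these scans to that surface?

Most people would pass both images to Betsurf, expecting the extra contrast to be harmless at worst. In neonates, including full-term ones, that can almost double the mean scalp error. Poor scalp contrast on T2 is a plausible but unproven explanation.

I would proceed this way instead.

1. Keep only complete scalps free of motion distortion and swelling.
2. Binarise T1 at the intensity giving the largest w0 × w1 × (m0 − m1)². The w terms are the dark and bright voxel fractions, and the m terms are their means.
3. Fill holes along all three slice directions and extract the single-voxel rim.
4. Generate T1-only Betsurf surfaces for comparison.
5. Hand-trace around three heads at each of four ages, with two repeated by another rater.
6. Calculate closest-boundary distances in both directions, plotting individual means, 95th percentiles and maxima against age.
7. Check correlation and offset against the tape.

Given similar means, take the method with milder extremes, which will probably be thresholding. Evidence here is sparse, so restore T2 if your own tracings show a clear benefit.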